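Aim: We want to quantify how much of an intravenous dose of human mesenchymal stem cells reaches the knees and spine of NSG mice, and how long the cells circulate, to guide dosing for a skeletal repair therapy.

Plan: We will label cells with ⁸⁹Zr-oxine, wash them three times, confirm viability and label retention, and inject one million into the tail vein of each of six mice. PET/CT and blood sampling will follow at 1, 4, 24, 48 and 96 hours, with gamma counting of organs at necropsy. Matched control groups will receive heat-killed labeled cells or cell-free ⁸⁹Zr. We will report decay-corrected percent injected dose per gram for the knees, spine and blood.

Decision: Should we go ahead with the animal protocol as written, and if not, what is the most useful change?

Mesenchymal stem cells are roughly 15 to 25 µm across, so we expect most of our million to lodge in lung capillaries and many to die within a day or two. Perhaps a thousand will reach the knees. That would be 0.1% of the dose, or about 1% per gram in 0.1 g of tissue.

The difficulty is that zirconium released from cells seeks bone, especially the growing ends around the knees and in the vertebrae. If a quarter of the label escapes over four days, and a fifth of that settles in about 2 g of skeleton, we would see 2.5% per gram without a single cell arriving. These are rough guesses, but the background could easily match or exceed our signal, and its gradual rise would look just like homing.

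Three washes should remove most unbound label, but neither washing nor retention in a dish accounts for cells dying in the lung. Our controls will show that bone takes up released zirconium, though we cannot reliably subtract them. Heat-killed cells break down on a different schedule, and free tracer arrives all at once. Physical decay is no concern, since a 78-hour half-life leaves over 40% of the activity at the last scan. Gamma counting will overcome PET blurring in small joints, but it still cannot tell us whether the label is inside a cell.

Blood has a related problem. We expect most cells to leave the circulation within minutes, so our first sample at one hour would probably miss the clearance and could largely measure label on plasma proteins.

A draw in the first few minutes would fix the timing, but both measurements would still suffer from loose zirconium staying in the animal. Could we get it excreted instead? Deferoxamine binds zirconium tightly, is safe enough to be given for iron overload, and carries the metal out through the kidneys. Because it penetrates cells poorly, it should mainly collect what has already escaped. If it diverted four fifths of that, our guessed background would fall from 2.5% to 0.5% per gram, below the signal we hope to see.

We should go ahead only after adding deferoxamine injections, beginning before the cells so that bone has no head start, and continuing as long as we image. A standard starting schedule in mice is 50 mg/kg intramuscularly, 30 minutes before injection and then three times daily. Capture is unlikely to be complete, so we will run the cell-free tracer group with and without the drug to see how much uptake remains, and treat skeletal values near the expected residual as unresolved.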